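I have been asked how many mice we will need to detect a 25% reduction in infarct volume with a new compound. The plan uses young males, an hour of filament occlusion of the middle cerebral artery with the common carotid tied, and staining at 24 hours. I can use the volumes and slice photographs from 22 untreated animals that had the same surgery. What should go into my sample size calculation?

I could take the standard deviation straight from the spreadsheet, but it might describe two populations. Tying the carotid can add a posterior cerebral artery infarct and about double an animal's lesion. That is known for young Charles River C57BL/6 males, and it varies from lab to lab, so I need to look at ours.

I will get the photographs scored blind for hippocampal and thalamic infarcts, and find out which mice died or were dropped. If there are no such infarcts, I will use our existing spread and keep monitoring, since rare ones could be missed.

If there are some, the surgery may be inflating our animal numbers. I will request a randomized pilot against external carotid insertion of a filament with a 1.5 mm coating, with the common carotid open and the pterygopalatine artery temporarily tied. We will switch if posterior infarcts get rarer and Doppler flow still drops more than 80%.

For 80% power at a two-sided 5% level, each group needs about 16 × (SD ÷ difference)² mice, plus expected losses. I will take both inputs from the operation we actually adopt.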